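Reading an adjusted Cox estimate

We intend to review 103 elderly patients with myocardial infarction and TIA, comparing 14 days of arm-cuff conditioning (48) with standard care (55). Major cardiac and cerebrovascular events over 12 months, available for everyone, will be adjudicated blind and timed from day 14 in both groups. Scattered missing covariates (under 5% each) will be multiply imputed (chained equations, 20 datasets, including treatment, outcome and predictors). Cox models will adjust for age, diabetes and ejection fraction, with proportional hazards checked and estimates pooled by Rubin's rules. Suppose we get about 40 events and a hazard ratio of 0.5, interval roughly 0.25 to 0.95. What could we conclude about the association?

Multiple imputation fills each gap with several plausible values, and Rubin's rules carry their disagreement into the interval. Could those values manufacture the effect? Treatment and outcome are fully observed, and each covariate lacks at most five entries, so even imperfect imputations would barely move a hazard ratio of 0.5. Including the outcome in the imputation model is correct practice.

We could conclude that conditioning was associated with roughly half the hazard of major events from day 14 through follow-up, after adjustment for age, diabetes and ejection fraction. Forty events reasonably support that model, although the interval spans reductions of about 5 to 75 percent. Because treatment was not randomised, this is an association, with causation still unproven.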